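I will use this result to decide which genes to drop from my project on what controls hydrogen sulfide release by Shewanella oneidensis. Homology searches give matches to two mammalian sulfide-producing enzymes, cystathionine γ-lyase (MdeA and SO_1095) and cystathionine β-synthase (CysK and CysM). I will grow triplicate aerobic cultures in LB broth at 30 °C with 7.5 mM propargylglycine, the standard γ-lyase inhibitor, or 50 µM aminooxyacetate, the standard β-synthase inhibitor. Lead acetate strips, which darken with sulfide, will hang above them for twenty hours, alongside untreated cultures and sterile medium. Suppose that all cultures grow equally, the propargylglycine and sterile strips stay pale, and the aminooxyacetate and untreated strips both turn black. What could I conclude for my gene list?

Equal growth and a pale sterile strip would tell us that the sulfide comes from the cells and that propargylglycine does not suppress it simply by killing them. It is tempting to continue by keeping MdeA and SO_1095 and dropping CysK and CysM, but that requires each drug to have hit its intended enzymes and little else.

Aminooxyacetate attacks the pyridoxal phosphate cofactor that all four proteins use, and it inhibits mammalian γ-lyase at least as well as β-synthase. If a γ-lyase makes our sulfide, an effective dose might well have lightened that strip too. At 50 µM, we are using 150 times less drug than in the other treatment, and it must cross two membranes and last twenty hours. It also forms oximes with keto acids such as pyruvate, which cells consuming tens of millimolar amino acids could readily supply in excess. A black strip could therefore mean that the enzymes were never inhibited.

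The strip could also hide substantial inhibition. If LB supplies a few hundred micromolar cysteine equivalents, each 10 mL could release a couple of micromoles of sulfide. Just a tenth of a micromole makes 24 µg of lead sulfide, enough to darken a small patch strongly. Output might fall by eighty percent and still look black by morning.

Propargylglycine has the opposite weakness. At 7.5 mM it could inhibit other pyridoxal enzymes, including those of methionine synthesis, or compete with much scarcer cysteine for uptake. Rich broth could conceal such effects on growth. Even perfect selectivity would not distinguish MdeA from SO_1095. Meanwhile, CysK and CysM normally consume sulfide to make cysteine, so they could control release without producing any.

We should drop no genes on this result, and we can be quite sure of that. It would show only that release depends on something sensitive to propargylglycine, making MdeA and SO_1095 sensible first candidates. Before excluding any of the four, we should test deletion mutants with a quantitative sulfide time course.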